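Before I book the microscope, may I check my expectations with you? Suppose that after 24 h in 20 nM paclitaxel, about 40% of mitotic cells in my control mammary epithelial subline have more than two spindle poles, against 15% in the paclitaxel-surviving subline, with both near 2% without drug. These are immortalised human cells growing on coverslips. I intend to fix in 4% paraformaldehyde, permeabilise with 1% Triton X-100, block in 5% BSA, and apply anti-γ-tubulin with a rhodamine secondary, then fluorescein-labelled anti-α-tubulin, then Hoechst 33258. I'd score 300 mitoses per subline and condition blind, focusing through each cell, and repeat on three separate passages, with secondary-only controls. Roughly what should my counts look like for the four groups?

Your comparison depends on the fixed coverslips representing the living cultures equally well in all four groups, so I'd look at where that could fail.

One possibility is that processing distorts spindles and creates apparent poles. The untreated controls wouldn't fully cancel this, since paclitaxel-stabilised microtubules could respond differently to fixation. However, explaining 40% against 15% would require false poles in about a quarter of mitoses, and preferentially in one subline. Paraformaldehyde crosslinks the spindle before the Triton arrives. It can blur fine fibres, but it is very unlikely to build new focused poles. Warm fixative, without a cold rinse, is sufficient care.

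Another difference is attachment. Rounded, arrested cells wash off more easily, and the drug-treated control subline may have more of them. Losing mitotic cells evenly only lengthens your search. To bring 40% down to 15%, multipolar cells would have to be retained at only about a quarter of the rate of bipolar ones. Both kinds are rounded, so I'd expect a small bias at most with gentle washes.

Finally, extra poles induced by paclitaxel often lack centrosomes and can stain weakly for γ-tubulin, whereas normal poles stain brightly. Counting only bright γ-tubulin dots would therefore undercount mainly in the treated groups. Your α-tubulin channel and focusing through each cell cover this, as long as you define a pole by converging microtubules and use γ-tubulin as support.

Per 300 mitoses, expect about 120 multipolar cells in the treated control subline, about 45 in the treated surviving subline, and about 6 in each untreated group. Sampling alone would give rough ranges of 103 to 137, 33 to 57, and 2 to 11, with some extra variation between passages. The difference should be clear, so go ahead and book the microscope.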